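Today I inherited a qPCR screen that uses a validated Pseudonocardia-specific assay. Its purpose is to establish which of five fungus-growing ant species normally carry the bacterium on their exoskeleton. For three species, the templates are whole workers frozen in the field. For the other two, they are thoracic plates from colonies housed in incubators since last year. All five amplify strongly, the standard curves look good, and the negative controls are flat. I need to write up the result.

A good assay tells me how much target is in the tube, but it cannot tell me how it got there. In the whole workers, a genus-level assay counts gut Pseudonocardia along with any on the exoskeleton. In the incubator ants, high copy numbers could reflect real colonization since collection. Flat controls exclude neither explanation, and the long persistence of native strains in Acromyrmex says little about other ants. All five species must remain unknown for now.

I will rerun the assay on newly emerged and foraging workers preserved at collection from several colonies per species. Propleural plates and guts go into separate tubes, alongside extraction blanks and plates from a known wild carrier. I will also sample any blooms outside the plates.

Consistent amplification from field cuticles will count as presence. Adequately replicated negatives, checked for inhibition, will count as absence at those body sites in those populations. Gut positives get their own entry. If anyone saved workers when the incubator colonies arrived, comparing their plates with today's would test acquisition directly.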